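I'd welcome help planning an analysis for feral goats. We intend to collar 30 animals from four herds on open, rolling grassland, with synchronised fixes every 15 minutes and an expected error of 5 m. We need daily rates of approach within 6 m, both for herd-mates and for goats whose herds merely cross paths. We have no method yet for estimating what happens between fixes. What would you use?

Fixes lost under tree cover are the usual concern, but open grassland should spare you that.

What catches my attention is that some of your subjects travel together, and you define togetherness on the same scale as your instrument's noise. Standard movement models treat every subject as though it were alone. They revise its positions as well as filling the gaps, and unrelated revisions can open a space between close neighbours.

In wild pigs, interpolation reveals rare meetings but can reduce contact rates within groups, probably for this reason. For goats that is only a suspicion. Still, two herd-mates recorded 4 m apart need only be shifted outwards by a little over a metre each to fail your test. If that happens often, you will underestimate contact within herds and overstate the share that occurs between them.

Do fit a continuous-time model to each goat and predict on a common one-minute grid, since you want the passing encounters. But allow that it may cost herd-mates more contacts than it finds. Count a 15-minute window once if any minute qualifies, remembering that an offset can persist for the whole window, and set every pair's daily rate against its raw rate. Sort the pairs into new, missing, higher and lower, keeping herd-mates apart from the rest.

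Next, take the moments when the fixes put two goats within 6 m, and read off their predicted separations. If my suspicion is right, many herd-mates should now lie beyond the threshold. Try narrower and wider thresholds too, such as 3 and 9 m. If the losses are there, keep the predictions for locating encounters between herds, and publish both sets of rates within herds.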